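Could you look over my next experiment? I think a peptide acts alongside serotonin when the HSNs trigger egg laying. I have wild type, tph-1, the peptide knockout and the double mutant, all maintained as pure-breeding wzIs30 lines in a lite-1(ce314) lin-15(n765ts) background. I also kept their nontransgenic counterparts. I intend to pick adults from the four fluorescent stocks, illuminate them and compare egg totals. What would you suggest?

Use your fluorescent stocks as fathers and assay their daughters. Homozygous wzIs30 sometimes produces malformed HSNs, and a mutant background may suffer more than wild type. Extra damage in your double mutant could then pass for co-transmission, despite the matched transgene. How much it changes counts is unknown, but heterozygotes avoid the concern about two copies and respond well.

1. Confirm the genotypes of all eight stocks.
2. For each genotype, cross homozygous transgenic males with their nontransgenic counterparts.
3. Collect fluorescent late L4 hermaphrodites. Each has a single, paternal copy of wzIs30.
4. Hold them for 24 hours with or without all-trans retinal.
5. Illuminate about 20 per group for 60 seconds, recording eggs, latency and the fraction that never respond.
6. Use YFP to inspect HSN somata, processes and vulval synapses in all four genotypes. Wherever defects persist, low output cannot be assigned solely to transmitter loss.

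Losing serotonin alone leaves evoked laying essentially intact, so the double mutant may expose a hidden contribution. Set up new matings for each replicate, since selfed offspring include homozygotes.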